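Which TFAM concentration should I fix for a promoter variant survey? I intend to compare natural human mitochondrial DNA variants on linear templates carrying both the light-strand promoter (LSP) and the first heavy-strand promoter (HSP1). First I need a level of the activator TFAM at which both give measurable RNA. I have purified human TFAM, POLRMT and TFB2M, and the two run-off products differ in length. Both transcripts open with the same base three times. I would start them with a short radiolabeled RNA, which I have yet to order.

Settle the primer first, because your TFAM choice will rest on the bands it produces. Order the RNA trimer matching transcript positions +1 to +3 and phosphorylate its 5′ end with phosphorus-32.

You might be tempted to dodge the repeat with a shorter or offset primer. At LSP, with the purified human machinery and one nucleotide at a time, it is actually the dinucleotide that slips, picking up extra copies of the repeated base. Offered just the +4 nucleotide, it turns into a dead-end trimer corresponding to +2 to +4. That offset trimer also primes poorly when supplied directly, whereas the +1 to +3 trimer primes well and specifically. It gives run-off from HSP1 too, so one primer serves both promoters, even though it has not been shown to be superior there.

1. Prepare 10 mM HEPES at pH 7.5, 100 mM NaCl, 10 mM MgCl₂, 1 mM TCEP and 0.1 µg/µL BSA.
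2. Add 100 nM reference template, 10 µM labeled trimer and 500 µM of each of the four nucleoside triphosphates.
3. Add a different amount of TFAM to each tube, spanning about 100 nM to above 1 µM. Follow with 1 µM TFB2M and then 1 µM POLRMT.
4. Incubate at 32°C for 5–15 minutes, staying in the linear phase.
5. Run a denaturing gel, keeping the free primer on it.
6. For each promoter, divide its run-off counts by the counts in the entire lane and multiply by 10 µM. This gives its primed RNA concentration.

On a template with both promoters, expect LSP to peak near 300 nM TFAM and HSP1 near 1 µM. Excess inhibits, so simply adding plenty will cost you signal. Choose a concentration between your two peaks that gives two clear bands, and use it with the same trimer throughout the survey.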